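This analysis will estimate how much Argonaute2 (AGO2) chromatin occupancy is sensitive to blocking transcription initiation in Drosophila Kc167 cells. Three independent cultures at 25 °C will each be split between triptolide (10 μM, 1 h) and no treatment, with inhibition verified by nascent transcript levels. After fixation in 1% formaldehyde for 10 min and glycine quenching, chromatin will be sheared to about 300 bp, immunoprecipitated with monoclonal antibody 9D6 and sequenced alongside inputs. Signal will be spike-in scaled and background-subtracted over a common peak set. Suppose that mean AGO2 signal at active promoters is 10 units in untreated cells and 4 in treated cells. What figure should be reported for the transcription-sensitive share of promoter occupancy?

The comparison cells are untreated, whereas triptolide is normally delivered in DMSO, so the treated cells also receive solvent. From a typical 10 mM stock, that is about 0.1% DMSO for one hour. Kc167 cells should tolerate this well, and it is not a plausible cause of losing more than half of promoter AGO2. The loss can reasonably be assigned to triptolide, with the nascent transcript measurements confirming that transcription was blocked.

The transcription-sensitive share will therefore be reported as (10 − 4)/10, or 60%. Spike-in scaling preserves a widespread decrease that normalising to read depth could hide, and background has already been subtracted over the same peaks, so no further correction is needed. The share will also be calculated within each of the three split cultures to show its spread.

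The result will be stated as a 60% loss of mean AGO2 occupancy at active promoters after one hour of initiation block, with 40% persisting over that period.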